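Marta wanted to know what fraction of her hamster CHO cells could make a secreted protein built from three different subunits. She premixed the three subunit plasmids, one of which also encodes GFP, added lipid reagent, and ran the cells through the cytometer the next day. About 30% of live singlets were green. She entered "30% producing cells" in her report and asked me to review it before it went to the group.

A cell can take up thousands of plasmid copies and still fail to express part of the mixture detectably. Marta's count therefore establishes expression of one plasmid only. With three lipofected plasmids, expect perhaps half of the cells expressing anything to express everything. Among green cells, that means roughly two-thirds to four-fifths, so her producing fraction may be nearer 20 to 24%. This is a derived estimate resting on thin evidence from one human cell line and one lipid, and she should measure it in CHO cells.

I recommended giving each subunit plasmid its own distinguishable reporter. She needs single-plasmid transfections for compensation, plus three controls that each omit one plasmid, to set the threshold for the missing color. She should then count live singlets above all three thresholds and report that fraction separately from the fraction showing any color. Bright reporters matter, because dim ones make complete cells look partial.

I advised against simply adding DNA, which tends to raise toxicity without improving co-expression after lipofection.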